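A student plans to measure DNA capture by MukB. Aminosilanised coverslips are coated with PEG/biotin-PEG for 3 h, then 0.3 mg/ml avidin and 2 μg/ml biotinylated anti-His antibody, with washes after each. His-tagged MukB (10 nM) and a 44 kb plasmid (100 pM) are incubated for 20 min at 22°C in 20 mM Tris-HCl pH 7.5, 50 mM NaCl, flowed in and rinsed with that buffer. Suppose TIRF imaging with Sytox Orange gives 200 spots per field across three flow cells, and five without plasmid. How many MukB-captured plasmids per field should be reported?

The surface is built with avidin, which has an isoelectric point near 10 and is positively charged at pH 7.5. At only 50 mM NaCl, it can hold DNA electrostatically, as can any exposed amines left on the silanised glass. A 44 kb plasmid can make many weak contacts at once, so rinsing with the same low-salt buffer may not remove it.

Could this account for much of the signal? PEG reduces adsorption to the glass, but the avidin sits on top of that layer, and antibody applied at 2 μg/ml cannot be assumed to mask it. There is also plenty of DNA available. At 100 pM, a chamber roughly 100 μm deep holds about 15,000 plasmids above a 50 × 50 μm field, so little more than 1% would need to stick to give 200 spots. Sytox Orange would stain these just as it stains plasmids held by MukB.

The existing control cannot separate the two. Five spots without plasmid shows that nearly all the signal comes from added DNA, but says nothing about what holds it there. Agreement across three flow cells does not help, because direct sticking would be reproducible too.

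No number of MukB-captured plasmids can therefore be reported yet. The data support about 195 plasmid-dependent spots per field, of which MukB could account for nearly all or very few.

The student should run 100 pM plasmid without MukB over the complete avidin and antibody surface, with identical incubation, rinsing and imaging. The excess with MukB over that control, with its variation between flow cells, is the figure to report. If the background is high, replacing avidin with neutravidin or streptavidin and capping residual amines should lower it, after which both conditions should be repeated.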